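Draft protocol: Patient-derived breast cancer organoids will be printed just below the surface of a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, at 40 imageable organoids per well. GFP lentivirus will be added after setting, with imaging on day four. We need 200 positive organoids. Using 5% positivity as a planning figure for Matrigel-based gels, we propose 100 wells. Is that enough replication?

Poor growth at depth is the obvious concern, but the shallow printing takes care of it. More important is that the planning figure is assigned to a whole family of materials on the strength of a shared ingredient. Transport through a mixture can differ sharply from transport through its parts, and any error in that figure passes straight into the sample size.

Here the yield is underestimated more than tenfold, so most of the patient material and vector would be spent needlessly. Although set Matrigel permits almost no labeling, this composite gives nearly 90% positive organoids. The vector probably has better access, which bulk alginate's pore size would not lead anyone to expect. Please revise as follows.

1. Pilot dose and exposure time, including pure Matrigel, suspension-transduced and vector-free controls.
2. Score positive organoids and labeled cells per organoid separately, since a positive organoid may be only partly labeled.
3. Budget provisionally at 0.8 positive. Dividing 200 by the product of 40 and 0.8 gives 6.25, so allow seven wells plus controls.
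4. Replace 0.8 with the pilot value before printing the full experiment.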